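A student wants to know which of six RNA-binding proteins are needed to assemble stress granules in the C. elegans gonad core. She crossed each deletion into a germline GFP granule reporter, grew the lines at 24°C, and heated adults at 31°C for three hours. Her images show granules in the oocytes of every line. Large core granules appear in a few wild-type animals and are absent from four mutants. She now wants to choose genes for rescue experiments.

Counts like these can arise before the heat shock begins. Germline reporters are often grown warm to limit silencing, but growth at 24°C nearly abolishes large heat-induced core granules.

**1. Should she build rescue constructs for the four mutants?**

She should wait. With this rearing, fewer than one in ten wild-type animals are expected to respond, so a normal mutant could easily score zero. The oocytes offer no reassurance, because they still form granules after warm growth. An hsp-16.2 reporter would also still turn on.

**2. What experiment would let her choose?**

She should raise every line, with food, at 20°C from hatching and log the incubator temperature. Briefly cooling her existing adults is not known to work. If the reporter silences, she can use endogenously tagged TIAR-1 or CGH-1 staining.

About two days after plating L1s, she should pick mid-L4s and hold them at 20°C for 18–20 hours. Sealed, seeded plates then go into a 31°C water bath for three hours, while controls stay at 20°C. She must image at once, since granules fade over about four hours. Using size cutoffs from heated and unheated pilot animals reared at 20°C, she should classify cores as having large, small or no granules, ignoring perinuclear P granules and recording oocytes separately.

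**3. What result would justify pursuing a gene?**

First, roughly 85% or more of heated wild-type animals should have large core granules, against about 5% at most without heat. A mutant that repeatedly falls well below that heated baseline then merits a rescue experiment. Any claim about protection needs its own test, since embryo viability can recover without large granules. Evidence for the rearing effect is narrow, so she can confirm it in her strain by including wild type grown at 24°C.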